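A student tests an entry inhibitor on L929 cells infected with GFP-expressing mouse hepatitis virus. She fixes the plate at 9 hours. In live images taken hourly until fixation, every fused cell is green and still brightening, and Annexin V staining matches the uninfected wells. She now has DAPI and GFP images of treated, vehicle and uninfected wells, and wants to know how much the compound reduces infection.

**1. What is the obvious first measurement?**

Score the fraction of nuclei that lie in GFP-positive cells. Segment the DAPI image, keeping large clumps, set the green threshold from uninfected wells, and divide the nuclei within green regions by all nuclei.

**2. When does that score mislead, and does it here?**

It misleads when a fusing, lytic infection has run long enough for dying syncytia to lose GFP while staying attached, which can happen by about 24 hours with this virus. Those syncytia must then be found as nuclear clusters in DAPI. This plate was fixed at 9 hours, with all fused cells green and no excess death. GFP already marks the syncytia, so the ordinary score is appropriate.

**3. How should she calculate the compound's effect?**

She should put the GFP-positive fractions into 100 × (vehicle − treated) / (vehicle − uninfected), taking control means from the same plate. She can report that percent inhibition with its variation between replicates, adding total nuclei to show whether the compound caused cell loss.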